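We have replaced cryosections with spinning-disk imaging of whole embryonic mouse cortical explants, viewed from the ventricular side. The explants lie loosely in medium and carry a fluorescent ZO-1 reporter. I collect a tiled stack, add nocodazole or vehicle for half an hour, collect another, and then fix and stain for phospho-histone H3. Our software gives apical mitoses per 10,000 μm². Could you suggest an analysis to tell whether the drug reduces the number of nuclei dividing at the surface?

Use your paired stacks to measure surface growth before comparing those densities. Nocodazole can thin the wall and widen the endfeet, leaving fewer cells in each field. A 1.2–1.3-fold stretch along one axis lowers density by about 20%, and the same stretch along both lowers it by roughly a third. Findings on this vary among groups, so let your stacks decide.

1. Outline the same patch of cells at both times, following the surface in three dimensions. Mean ZO-1 endfoot area is an alternative measure.
2. Calculate the area factor, A, by dividing the treated after/before area ratio by the vehicle ratio.
3. **Multiply each treated density by A.** For equal stretching in both directions, A is the length factor squared, so do not square it again.
4. Inspect side views for wall thinning as confirmation.
5. Compare adjusted densities with vehicle, propagating the error in A, and show A and the raw values alongside.

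Any persisting reduction could reflect impaired nuclear migration. Separating missed arrivals from prolonged mitoses will require following nuclei live.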